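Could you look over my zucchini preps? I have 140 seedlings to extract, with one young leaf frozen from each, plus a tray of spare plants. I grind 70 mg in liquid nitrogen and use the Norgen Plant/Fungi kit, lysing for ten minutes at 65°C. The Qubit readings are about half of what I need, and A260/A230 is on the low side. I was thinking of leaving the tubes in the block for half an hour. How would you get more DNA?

I would switch the block off. In squash, including zucchini as a reasonable expectation, room-temperature lysis with this CTAB kit can roughly triple recovery, and it tends to improve A260/A230. Heat may dissolve mucilage that keeps DNA from binding to silica. If so, half an hour could make matters worse.

Vortex your powder for 20 seconds with 500 µL Lysis Buffer L and 1 µL RNase A. Give it 10 minutes at about 25°C with two or three inversions, away from cold surfaces that could precipitate CTAB. Mix in 100 µL Binding Buffer I, ice for 5 minutes, and clear through the filter column at 20,000 × g for 2 minutes. Finish normally.

The mechanism is unconfirmed and the advice rests on one lab's experience, so use your spare plants first. Halve about ten powders by weight, heat one half of each, and calculate exp(mean(ln(unheated yield / heated yield))) from the Qubit values. If the unheated halves consistently win and look intact on a gel, process all 140 that way.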